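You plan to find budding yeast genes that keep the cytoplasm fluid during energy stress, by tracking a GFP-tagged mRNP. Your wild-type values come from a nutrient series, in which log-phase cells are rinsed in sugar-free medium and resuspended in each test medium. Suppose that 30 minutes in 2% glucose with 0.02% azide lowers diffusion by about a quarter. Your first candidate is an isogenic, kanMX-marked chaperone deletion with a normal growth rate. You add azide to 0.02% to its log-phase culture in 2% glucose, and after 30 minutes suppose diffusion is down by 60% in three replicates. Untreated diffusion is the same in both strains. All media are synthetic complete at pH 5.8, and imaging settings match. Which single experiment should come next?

The mutant loses 60% of its diffusion against about 25% for wild type, but those numbers come from differently handled cells. Wild type was rinsed without sugar and placed in fresh medium, whereas the mutant received azide in the medium it had been growing in.

I doubt the strain's general condition explains the gap. It is isogenic and grows normally, and kanMX has no obvious route to altering azide sensitivity. Matching untreated diffusion and imaging settings argue against a different particle or a tracking artefact. Three replicates make chance unlikely, although they would faithfully repeat any handling effect.

The azide itself needs more thought. Once added, it divides between the anion and hydrazoic acid, with a pKa near 4.7, and mainly the neutral acid crosses the membrane. Inside, it releases a proton and inhibits respiration. Both media started at pH 5.8, but synthetic complete is weakly buffered, and growing yeast acidify it. At 5.8 about 7% of the azide is neutral, while at 4.7 about half is. The same nominal dose could therefore deliver much more inhibitor and acid to the mutant, and either could stiffen the cytoplasm. I don't know that its medium had drifted that far.

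The rinse could matter too. Brief glucose withdrawal triggers stress signalling, which might change the subsequent response to azide. Fresh medium also restores glucose, though a log-phase culture should still have plenty. Complementation would be premature, since I have yet to establish a difference between the strains.

Next I would add 0.02% azide directly to wild-type and mutant log-phase cultures side by side, at matched density and without rinsing, and measure diffusion before and after 30 minutes in three replicates. I would record the medium pH at addition. If wild type also falls by about 60%, handling explains the hit, and if it stays near 25%, the chaperone deserves pursuit. I am confident this is the right experiment, and I think it more likely than not that the gap will shrink substantially.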